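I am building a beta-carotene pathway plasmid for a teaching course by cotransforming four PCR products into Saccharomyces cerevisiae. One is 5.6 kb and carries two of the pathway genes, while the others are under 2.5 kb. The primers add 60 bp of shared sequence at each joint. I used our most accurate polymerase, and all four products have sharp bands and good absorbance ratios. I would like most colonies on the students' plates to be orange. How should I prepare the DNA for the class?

Before making aliquots, test whether the 5.6 kb product has its ends. Long amplicons can have incomplete overlaps, and losing 60 bp changes this one's length by about 1%, which neither gel nor absorbance will show. Yeast may then close the marker and origin without it, giving white colonies.

1. For each fragment, order two primers of about 20 nucleotides matching the outermost bases of its overlaps. Your tailed primers would rebuild whatever is missing.
2. Re-amplify the purified, diluted fragments alongside a no-template control and, if you have one, a correctly assembled plasmid.
3. Suspect incomplete ends wherever the plasmid amplifies and the fragment does not. If neither amplifies, troubleshoot the PCR.
4. Remake failures from the original template with another polymerase, such as PrimeSTAR GXL, even if its stated fidelity is lower. Then retest.
5. Transform about 50 fmol of each passing fragment and calculate the fraction of orange colonies.

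Do that pilot before the class, because a pass shows only that some molecules are intact, and evidence for this approach is limited. Junction PCR on white colonies will show whether one piece keeps dropping out. Sequence any plasmid you keep.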